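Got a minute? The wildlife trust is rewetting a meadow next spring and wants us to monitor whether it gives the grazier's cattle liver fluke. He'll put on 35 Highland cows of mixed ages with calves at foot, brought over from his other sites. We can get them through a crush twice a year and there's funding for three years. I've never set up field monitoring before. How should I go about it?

I'd test the cattle before they arrive and survey the meadow for snails, because the cows may bring fluke with them. Calves born that spring are your best sentinels. A few surviving flukes can apparently keep untreated cows antibody positive for years, so even if most cows test positive, that alone doesn't implicate the meadow.

1. Before rewetting, map wet ground and do timed searches for the mud snail Galba truncatula at 10 to 20 fixed points. Repeat each spring and late summer, ideally also on a similar meadow left unchanged.
2. Use the first handling at turnout. Record each animal's tag, age, condition, grazing history and treatments, and take blood for antibody ELISA and faeces for sedimentation and coproantigen. Ask for numerical ELISA values so you can follow trends. Cows negative on all three tests are extra sentinels.
3. Repeat in late autumn or early winter. Antibodies appear within about a month of infection, whereas eggs take 10 to 12 weeks. Spring positives in calves may just be colostral.
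4. Collect fresh dung in late winter to catch later infections without a crush.
5. Agree treatment triggers with the grazier's vet, including dosing infected arrivals so they don't seed the meadow.

Calves or initially negative cows turning positive after grazing only that meadow, backed by PCR-positive snails, would be good evidence of transmission there. Blaming the rewetting is harder, so test calves on his other sites for comparison and log rainfall and every stock movement. Warn the trust that snails can take time to spread, so a clear first year proves little.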